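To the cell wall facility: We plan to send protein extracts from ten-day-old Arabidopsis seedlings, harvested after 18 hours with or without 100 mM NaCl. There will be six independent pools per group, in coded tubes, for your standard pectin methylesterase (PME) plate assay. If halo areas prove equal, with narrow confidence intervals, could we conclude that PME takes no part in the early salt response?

Too little replication is the common complaint about a negative result, but six independent pools and narrow intervals would answer it. The difficulty is that your claim concerns an enzyme's rate in its native surroundings, while our measurement supplies surroundings of its own. Standardised assays report what a preparation can do under the assay's conditions. Two tissues can yield the same capacity while having used it at very different rates.

In your case, the wall's ionic conditions are what differ between groups, and our gel would override them. Equal halos would support only the statement that extractable activity is unchanged. We would expect that result, yet dismissing PME would be a mistake, because NaCl in the assay increases its activity and salt-treated seedlings have less methylesterified pectin. The likely explanation is stimulation of existing enzyme.

Please prepare the extracts with 500 mM KCl instead of NaCl. We will run each at 5 µg protein, in equal volumes, on gels with and without an added 100 mM NaCl, including boiled controls. Please also send 2–3 mg of alcohol-insoluble residue per pool, and add seedlings given salt together with 50 µM of the PME inhibitor epigallocatechin gallate. We will probe the wall extracts with 2F4 for de-esterified pectin. If salted gels give larger halos, extractable activity stays level, and the inhibitor lessens a salt-induced rise in wall signal, you can write that salt probably activates the PME already present in the seedlings.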